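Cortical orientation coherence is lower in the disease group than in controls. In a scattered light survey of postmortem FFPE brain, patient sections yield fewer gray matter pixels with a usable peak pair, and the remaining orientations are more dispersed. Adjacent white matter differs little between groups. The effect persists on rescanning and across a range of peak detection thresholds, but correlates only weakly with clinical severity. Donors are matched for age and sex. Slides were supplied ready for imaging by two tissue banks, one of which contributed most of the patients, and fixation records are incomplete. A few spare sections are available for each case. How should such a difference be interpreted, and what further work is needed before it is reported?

The difference should be treated as a possible preparation effect, because diagnosis is confounded with tissue bank. Weak signal produces both fewer peak pairs and more dispersed angles, while strongly scattering white matter can remain unaffected. Rescanning and changing thresholds cannot exclude this.

First check whether each bank supplied its slides in paraffin, dewaxed or stained. Sections in wax give gray matter orientations, probably through greater refractive index contrast. Xylene dewaxing can drop these into the noise while sparing white matter, and staining only partly restores them. Mounting medium, section thickness, fixation and postmortem interval come next. Request both banks' protocols, then compare controls between banks and patients with controls within each bank, where numbers allow. Compare white matter peak amplitudes too, as these can differ despite similar orientations.

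The most useful experiment is to scan the spares together while still in paraffin, blinded and matched for region and thickness, with exposure reduced to avoid saturation. Then dewax and rescan a few controls to see whether that alone reproduces the patient pattern. If the spares are already dewaxed, request fresh cuts, or stain them all alike and accept lower sensitivity. Stain neighbors for myelin and neurofilament, since real fiber loss also weakens scattering. Analyze matched layers with donor as the unit and bank as a covariate.

A difference that vanishes with uniform preparation and good cortical signal was probably technical. One that persists within banks and agrees with histology is reportable, even with a weak clinical correlation. Uniform preparation cannot undo fixation differences, however, so if the groups barely overlap by source, obtain controls from the bank that supplied most patients before attributing the effect to disease.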